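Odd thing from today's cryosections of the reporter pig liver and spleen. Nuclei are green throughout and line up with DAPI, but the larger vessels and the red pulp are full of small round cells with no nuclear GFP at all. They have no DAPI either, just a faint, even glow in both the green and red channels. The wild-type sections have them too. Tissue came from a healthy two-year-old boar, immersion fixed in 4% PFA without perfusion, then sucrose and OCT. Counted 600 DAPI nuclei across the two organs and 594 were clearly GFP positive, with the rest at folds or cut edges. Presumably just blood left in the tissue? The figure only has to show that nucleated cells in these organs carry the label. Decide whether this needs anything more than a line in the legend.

Yes, those are red blood cells, and a line in the legend is enough. Mature pig erythrocytes have no nucleus, so they should have neither DAPI nor nuclear GFP, and vessels and red pulp are exactly where they remain in unperfused tissue. The faint glow in both channels is ordinary autofluorescence after aldehyde fixation, and your wild-type sections confirm that it is unrelated to the reporter.

Your count of 594 out of 600 nuclei supports the figure's claim, with no further staining needed. The legend could read: "Nuclear GFP was detected in 594 of 600 DAPI-positive nuclei (99%) across liver and spleen from one boar. Anucleate cells in vessels and red pulp are residual erythrocytes, whose weak autofluorescence is also seen in wild-type tissue."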